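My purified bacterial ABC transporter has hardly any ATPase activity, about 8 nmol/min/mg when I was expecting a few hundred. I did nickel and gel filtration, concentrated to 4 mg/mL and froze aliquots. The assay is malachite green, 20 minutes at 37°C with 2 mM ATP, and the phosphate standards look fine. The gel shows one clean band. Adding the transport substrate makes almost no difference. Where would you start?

I'd start with lipids, because many ABC transporters are nearly inactive or uncoupled in detergent. Preincubate an aliquot with 0.1 to 0.5 mg/mL detergent-solubilized E. coli polar lipids, then assay with and without substrate and vanadate. Check that you have about 5 mM magnesium, too. If it's an importer, include its binding protein, and make sure one band is right, since a separate subunit could have been lost.

Next I'd suspect damage from concentrating or freezing. Rerun a thawed aliquot on gel filtration. If it has aggregated, assay fresh, unconcentrated fractions next time, using DDM or LMNG with 10% glycerol.

If activity stays low, reconstitute into liposomes or nanodiscs before giving up on the construct. Include a Walker B glutamate-to-glutamine mutant, since 8 nmol/min/mg could be entirely contaminating ATPase.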